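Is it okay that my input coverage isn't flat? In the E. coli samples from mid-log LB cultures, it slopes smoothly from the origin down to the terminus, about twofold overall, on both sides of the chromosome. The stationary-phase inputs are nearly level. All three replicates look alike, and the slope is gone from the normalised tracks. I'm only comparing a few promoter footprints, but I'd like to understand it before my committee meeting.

Yes, that's just what healthy, fast-growing E. coli should give you. Replication starts at the origin and runs in both directions to the terminus, taking about 40 minutes. In LB, cells divide faster than that, so new rounds begin before earlier ones finish. Averaged across the culture, there are more copies of DNA near the origin, and your input reports that faithfully. Twofold is an ordinary value, and very fast growth can give three to fourfold.

In stationary phase, most cells have finished replicating and stopped initiating, so coverage levels out. That contrast, along with the symmetry and agreement between replicates, is good evidence that the slope is biological.

Your footprint comparisons are fine to go ahead. The same gradient is present in the enriched sample, so dividing by the matched input cancels it, as your normalised tracks show. It also spans megabases, making it negligible across a single promoter. Just keep pairing each sample with input from its own growth phase.

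For the committee, make one backup slide showing both inputs and a normalised track in roughly 10 kb bins, with oriC and the terminus marked. You could say, "The slope reflects ongoing replication, disappears when growth stops, and is removed by input normalisation."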